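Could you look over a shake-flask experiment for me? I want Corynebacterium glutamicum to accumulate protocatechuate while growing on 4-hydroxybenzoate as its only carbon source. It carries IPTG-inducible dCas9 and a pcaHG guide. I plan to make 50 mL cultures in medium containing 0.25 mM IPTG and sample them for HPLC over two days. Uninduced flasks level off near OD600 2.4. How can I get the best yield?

Leave the IPTG out until the cells are growing on 4-hydroxybenzoate. They need PcaHG to use it, and repression from inoculation can give a weaker block, perhaps because cells with little knockdown outgrow the rest. Inducing in early exponential phase can bring the minimum growth rate nearly twofold lower, with less biomass and more product.

1. Wash an uninduced exponential preculture and start the flasks at OD600 0.1.
2. Sample often and plot ln(blank-corrected OD). Once it climbs linearly, add 125 µL of 100 mM IPTG per 50 mL.
3. Make that addition before OD 0.3, ideally near 0.2. With your plateau of 2.4, this leaves over three doublings to thin out existing enzyme.
4. Keep sampling for both days, and expect growth to continue unchanged for a doubling or so.
5. Compare product per substrate consumed, and check short-window growth rates against an induced non-targeting strain at matching density.

This advice rests on one operon in a different organism, so run your original recipe in parallel before adopting it.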